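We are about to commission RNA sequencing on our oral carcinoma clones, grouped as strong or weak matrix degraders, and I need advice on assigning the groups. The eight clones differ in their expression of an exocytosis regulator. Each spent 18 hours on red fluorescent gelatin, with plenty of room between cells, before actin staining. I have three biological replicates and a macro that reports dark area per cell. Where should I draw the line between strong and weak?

Hold off on the cutoff, because your macro's number may contain two activities. Cells digest gelatin directly beneath them, and they can also shed protease-bearing vesicles that digest it elsewhere. The second can vary much more than the first. Adding them together understates that variation and could put unlike clones in one sequencing group.

Make a hole-filled actin mask and count spots on either side of its boundary with the clone names hidden. Report the share of cells that degrade, underlying spots per degrading cell, and distant spots ÷ (field area − mask area). Check that densities match, and compare the distant counts with gelatin incubated without cells. Gaps on a seeded coverslip are no blank, as they may be truly digested.

Next, image live clones every 10 minutes for 16 hours on the same gelatin, since speeds on other coatings may not carry over. Similar speeds argue against extra travel, though more active cells could still leave more footprints.

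Plot local against distant activity. If they rank the clones differently, define separate sequencing contrasts for each.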